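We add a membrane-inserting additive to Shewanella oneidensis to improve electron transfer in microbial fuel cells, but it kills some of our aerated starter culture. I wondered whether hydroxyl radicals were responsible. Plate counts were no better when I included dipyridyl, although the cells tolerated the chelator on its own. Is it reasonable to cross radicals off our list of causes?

Keep them on the list. With a membrane-active substance, otherwise harmless dipyridyl can heighten the radical signal, DNA injury and death. Findings are mixed and may not extend to Shewanella, so check directly.

Run additive and solvent at 0, 250 and 500 µM dipyridyl, pairing plate counts with the radical probe hydroxyphenyl fluorescein. Trust the failed rescue only if chelation suppresses fluorescence in additive-treated cells. Also compare aerated and anaerobic cultures without chelator, supplying fumarate for anaerobic respiration. Equal killing would show that the toxicity does not require reactive oxygen.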